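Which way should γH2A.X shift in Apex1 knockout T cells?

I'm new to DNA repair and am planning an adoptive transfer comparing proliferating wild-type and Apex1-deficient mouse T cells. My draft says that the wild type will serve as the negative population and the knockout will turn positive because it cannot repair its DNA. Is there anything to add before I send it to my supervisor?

I would reverse that prediction. Dividing wild-type T cells are strongly positive, typically several times brighter than naive ones, so use naive cells as your low reference. The knockouts will probably fall below the dividing wild type.

The antibody detects a kinase response to breaks and troubled replication forks. What builds up without Apex1 is abasic sites, where the strand remains continuous. Losing the enzyme that nicks them plausibly reduces signaling, and poor proliferation and increased death leave fewer active cells to stain. Nobody has cleanly separated these contributions, but don't count on collapsing forks to override them.

Put equal numbers of congenically marked, dye-labeled cells into the same hosts and collect lymph nodes between days five and nine. Take knockout over wild-type intensity per mouse, then repeat at matched division number and DNA content. Around day five, measure the lesions themselves with an aldehyde-reactive probe and apoptosis with annexin V. Expect both to increase while γH2A.X drops.

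Experience varies between labs, so run a small pilot before committing to this.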